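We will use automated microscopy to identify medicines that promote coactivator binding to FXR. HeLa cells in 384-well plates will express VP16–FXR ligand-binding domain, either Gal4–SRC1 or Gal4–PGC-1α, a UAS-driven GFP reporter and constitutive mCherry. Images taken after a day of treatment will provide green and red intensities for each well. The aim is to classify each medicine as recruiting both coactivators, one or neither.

Green fluorescence accumulates when FXR binds the tethered coactivator, an interaction that can need RXR despite Gal4 providing DNA attachment. Dark wells could therefore conceal real agonists, even potent ones. Because supporting evidence is narrow, we will first titrate unfused RXRα plasmid from zero at constant total DNA, testing vehicle, strong agonist and weak agonist with each coactivator. Screening will use the smallest dose giving clear, repeatable induction. We will divide GFP/mCherry by its matching vehicle value and accept negative calls only where both agonist controls respond.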